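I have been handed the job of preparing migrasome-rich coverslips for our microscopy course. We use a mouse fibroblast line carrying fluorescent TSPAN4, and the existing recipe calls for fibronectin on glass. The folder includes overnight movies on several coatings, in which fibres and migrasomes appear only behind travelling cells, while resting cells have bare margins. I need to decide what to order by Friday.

Is a coating chosen for migration sensible here? I would doubt it with primary human mesenchymal stromal cells, which also produce migrasomes when they retract their edges in place. For those, I would start with poly-L-lysine.

Our movies show that resting cells of this line contribute nothing, whichever coating they sit on. Yield here depends on crawling, so the usual reasoning holds, and I have no grounds to borrow a ranking from another cell type. I will order fibronectin, follow the existing recipe and leave the cells room to move.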